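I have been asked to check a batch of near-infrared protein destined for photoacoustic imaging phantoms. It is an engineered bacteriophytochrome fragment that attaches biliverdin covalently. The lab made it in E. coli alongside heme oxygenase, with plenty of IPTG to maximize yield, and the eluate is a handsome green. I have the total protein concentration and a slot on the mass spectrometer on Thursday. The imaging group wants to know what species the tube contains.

The heavy induction matters most here. Cells can probably turn out polypeptide faster than the oxygenase supplies pigment, so I should be ready for a dominant empty (apo) peak and a smaller loaded (holo) peak about 583 Da above it. Even a loaded minority would make the tube green.

On Thursday I will run denaturing intact-protein LC-MS, sum across the elution of both forms, and deconvolute. The loaded fraction is holo/(apo + holo), provided they ionize similarly.

If that is low, my first move is to regrow with tenfold less IPTG and compare occupancy as well as yield. With smURFP under arabinose control, such a cut can turn mostly empty protein into mostly loaded protein. That evidence is narrow, and both my protein and my promoter differ, so I need my own titration.

For fuller loading, I can try incubating the weakly induced batch with a tenfold molar excess of biliverdin, then repurify and see whether the apo peak shrinks. The imaging group will get a measured fraction with each tube.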